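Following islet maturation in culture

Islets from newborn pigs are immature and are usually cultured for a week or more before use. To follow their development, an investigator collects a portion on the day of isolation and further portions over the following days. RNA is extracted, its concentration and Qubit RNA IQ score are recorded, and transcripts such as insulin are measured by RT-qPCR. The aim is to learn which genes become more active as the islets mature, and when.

Such a series comes from material whose composition is changing. Fresh preparations contain acinar cells, which largely disappear by day 3. Their RNase is the likely reason that early RNA is badly fragmented, and improving integrity can then pass for rising expression. Reference genes may not cancel the effect, because transcripts decay unequally.

IQ, a dye-binding score, can remain acceptable in RNA that barely amplifies. Presume that days 0 and 1 are degraded, with an RNA integrity number (RIN) near 2 to 3, until electrophoresis shows otherwise.

Note acinar contamination at each harvest, and run every extract on a Bioanalyzer or TapeStation before reverse transcription. A RIN of at least 7 is good, 5 to 7 calls for caution, and below 5 is poor. Compare only groups of adequate, similar integrity. If the early harvests fail, begin around day 3, and report RIN and exclusions by day.

The evidence against IQ is thin. To test it locally, measure IQ, RIN and reference-gene Ct on the same extracts, ranging from intact to severely degraded.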